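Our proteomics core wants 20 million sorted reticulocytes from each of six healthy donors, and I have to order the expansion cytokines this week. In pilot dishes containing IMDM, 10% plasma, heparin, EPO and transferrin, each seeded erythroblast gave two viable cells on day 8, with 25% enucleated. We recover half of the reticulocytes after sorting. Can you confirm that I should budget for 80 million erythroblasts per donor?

The arithmetic is right, but you may need only about half that many. IMDM can restrict differentiation despite added plasma, whereas human plasma-like medium (HPLM) can give more cells and around twice the day 8 enucleation.

Before placing the full order, compare both bases using three donors, with identical seeding and feeding. Supplement each with just 2% human serum, 3 U/mL EPO and 500 µg/mL holo-transferrin. Calculate yield as viable count × enucleated fraction ÷ input. Then budget 20 million ÷ (0.5 × yield) erythroblasts per donor, using the better base.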